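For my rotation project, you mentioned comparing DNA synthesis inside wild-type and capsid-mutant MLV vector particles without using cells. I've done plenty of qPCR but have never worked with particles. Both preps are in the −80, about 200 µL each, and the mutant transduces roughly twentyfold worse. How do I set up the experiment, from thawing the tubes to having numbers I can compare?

Run an endogenous reverse transcription time course, in which permeabilized particles copy their own RNA. Pilot it with wild type first.

1. Thaw on ice and make 20 µL aliquots, using your lab's vector containment.
2. Match inputs by p30 western, checking Gag processing too. Confirm by vector RNA RT-qPCR, since the mutation could affect antibody binding.
3. Treat intact particles with DNase I for an hour at 37 °C to remove plasmid. Wash out the DNase by pelleting.
4. Use 2 to 5 µL per 50 µL reaction. Start with 25 mM Tris pH 7.4, 75 mM NaCl, 3.3 mM MgCl₂, 52 µM dATP, 60 µM dCTP, 46 µM dGTP, 80 µM dTTP, 40 µM IP6 and 6.7 mM neutralized ATP, titrating melittin across roughly 3 to 12.5 µg/mL. Without the ribonucleotide ATP, even wild type makes little long DNA in this mix. Don't raise magnesium to match it without testing.
5. Incubate triplicates at 37 °C for 0, 2, 6 and 10 hours, including no-dNTP controls.
6. Stop with EDTA, SDS and proteinase K, spike in unrelated DNA to track recovery, and column purify.
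7. Quantify strong-stop, first-transfer and late products against plasmid standards.

Correct for recovery, subtract no-dNTP background, and compare copies per input and late-to-early ratios. Less strong-stop suggests poor initiation, while a lower ratio suggests failed completion, possibly from unstable cores. Matching curves point toward a defect in cells. Confirm any difference with independent preps.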